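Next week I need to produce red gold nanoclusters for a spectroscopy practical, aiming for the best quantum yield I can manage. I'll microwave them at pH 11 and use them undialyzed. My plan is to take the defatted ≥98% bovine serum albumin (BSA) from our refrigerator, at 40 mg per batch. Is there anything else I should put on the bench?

I need palmitic acid. Using defatted protein alone sounds cleanest, but six equivalents raise its quantum yield by about a quarter in this synthesis. That holds for Sigma-Aldrich BSA, and I'd start at the same dose with another supplier's.

Without additives I'd pick non-defatted ≥98%, avoiding ≥96%, which gives roughly 30% less. Since I want the maximum, I'll keep my defatted bottle, dissolve palmitic acid in ethanol at 15 mg/mL, and add 62 µL to each batch immediately after synthesis.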